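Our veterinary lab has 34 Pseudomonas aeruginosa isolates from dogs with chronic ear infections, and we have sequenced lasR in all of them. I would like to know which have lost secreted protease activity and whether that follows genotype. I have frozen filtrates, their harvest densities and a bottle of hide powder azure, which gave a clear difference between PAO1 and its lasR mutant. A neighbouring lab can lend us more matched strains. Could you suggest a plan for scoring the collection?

Base your calls on casein and elastin together. Hide powder can stay strongly positive in a lasR mutant that has lost most of its activity on both of those proteins. This depends on strain background, so your PAO1 result does not show that it will work for the ear isolates.

1. Use filtrates from replicate cultures grown identically, for example for 24 hours. Dilute them with medium to a common harvest OD600 equivalent, and thaw each aliquot once.
2. Borrow parent and lasR mutant pairs, preferably including clinical ones. Also run sterile medium and filtrate heated at 95°C for 10 minutes.
3. For casein, put 30 µL of filtrate on a 6 mm paper disk on skim milk agar. After 16 hours at 37°C, measure the clearing diameter and subtract 6 mm.
4. For elastin, start with 100 µL of filtrate, 10 mg of Elastin-Congo Red and 900 µL of 100 mM Tris with 1 mM CaCl₂, pH 7.5. Shake at 37°C for 6–18 hours, centrifuge and read the blank-corrected A495.
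5. Run dilutions of wild-type filtrate in both assays to find the usable range and convert readings to relative activity. Zone size is not proportional to enzyme concentration.
6. With isolate genotypes concealed, set each threshold between the proficient and deficient controls, allowing for scatter. Two retained activities mean intact, and two low ones mean reduced. Repeat borderline or split results, and report lasting splits by substrate.
7. Compare the calls with the sequences. Where they conflict, metallic colony sheen and low 3-oxo-C12-homoserine lactone support LasR deficiency. Keep any conflicts that you confirm.

Above all, an isolate that is low on casein and elastin stays classified as reduced, however blue its hide tube turns. The evidence is limited and does not give an error rate for canine isolates, so check that your control pairs separate in your own medium.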